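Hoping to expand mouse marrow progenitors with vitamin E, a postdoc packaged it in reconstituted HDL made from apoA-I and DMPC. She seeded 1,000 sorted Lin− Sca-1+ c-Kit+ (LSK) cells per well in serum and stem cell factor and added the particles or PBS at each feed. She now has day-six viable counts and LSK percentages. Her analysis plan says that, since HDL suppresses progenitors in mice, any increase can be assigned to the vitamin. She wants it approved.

I would hold approval, because the inference about HDL does not transfer. Suppression is seen mainly in mutant or fat-fed animals and under LDL stimulation, where HDL may be undoing cholesterol-driven proliferation. On normal sorted cells in medium like hers, vitamin-free disks are likely to raise both the total count and the number of LSK cells. She could see an increase even if vitamin E did nothing. Checking β-catenin would not settle it, as this growth can occur without detectable stabilization.

She needs fresh cultures split three ways: PBS, vitamin-free disks and vitamin-loaded disks. Both disk arms should get the same phospholipid, apoA-I, residual detergent and feeds. The vitamin's contribution is loaded divided by vitamin-free, and the carrier's is vitamin-free divided by PBS.

She should work out these ratios within each independent experiment, for viable counts and for viable counts multiplied by LSK fraction, then compare them as paired data. Percentages alone can conceal expansion. Because the carrier effect has had little replication, a six-day titration of vitamin-free disks is also worthwhile.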